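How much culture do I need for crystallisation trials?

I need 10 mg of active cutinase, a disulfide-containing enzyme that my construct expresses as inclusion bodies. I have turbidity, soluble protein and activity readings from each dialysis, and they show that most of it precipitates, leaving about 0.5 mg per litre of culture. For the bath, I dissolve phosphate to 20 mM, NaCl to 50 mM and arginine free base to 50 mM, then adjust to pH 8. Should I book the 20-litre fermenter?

Recovery figures from an arginine bath depend on the pH at which the protein actually folded. Left alone, the free base would lift your phosphate from 8 to around 10–10.5, and that shift can contribute to suppressing aggregation. Your final adjustment removes it. Twenty litres is correct arithmetic, but it may rest on a needlessly poor yield.

Before booking, remake the bath with the phosphate already at pH 8 when the arginine is added. Leave half untouched and titrate half back to 8. Dialyse equal small samples, at no more than 0.5 mg/mL, in the two cold baths overnight, then refresh each for 6–12 hours. Spin them and compare total activity in the same assay buffer. There is little evidence on how widely the higher pH helps, so assume no gain until you measure one. Use fresh urea, and skip this test if your enzyme is alkali-sensitive or has a pI close to 10.

Move the better sample into the buffer you will use for crystallisation and measure what survives. The litres you need equal 10 mg divided by that final yield in mg per litre, plus a margin for concentration losses.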